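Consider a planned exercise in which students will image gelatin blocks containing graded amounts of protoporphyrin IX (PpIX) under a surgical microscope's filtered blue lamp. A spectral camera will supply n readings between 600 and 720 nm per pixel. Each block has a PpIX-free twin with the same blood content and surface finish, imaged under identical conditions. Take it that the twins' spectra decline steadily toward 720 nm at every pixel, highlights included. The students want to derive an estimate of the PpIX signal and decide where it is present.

Begin with the light reaching one pixel. Emissions from dilute fluorophores add, so the spectrum is a multiple of the PpIX reference, plus multiples of the photoproduct references Pₖ, plus a smooth background and noise. Approximating the background by a line gives

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60 + ε.

The wavelength term runs from −1 to +1, so b₀ is the background at the center and 2b₁ is its change across the window.

Autofluorescence falls over this window, which suggests the customary condition b₁ ≤ 0. That condition fails when the recorded background rises, as it can on a Pentero with Blue 400, and so the sign would be left open if nothing more were known. Here the twins show the complete background, with lamp, room, detector and blood all contributing, and it falls everywhere. The customary condition is therefore correct.

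To solve, place the p component spectra in the columns of A. With independent noise of similar size in each band, the best estimate minimizes the squared residuals, giving the coefficients (AᵀA)⁻¹AᵀF. If b₁ comes out at or below zero, this is also the constrained solution. If noise pushes it above zero, the constrained minimum lies on the boundary, so set b₁ to zero and refit the other terms.

The coefficients are linear combinations of the readings, so noise propagates into them with covariance s²(AᵀA)⁻¹, where s² is the residual sum of squares divided by n − p. Multiply the square root of the entry for a by the two-sided 99.99% t value to obtain the half-width h. The lower confidence bound is a − h, and its share of the estimate is 1 − h/a, which makes a natural opacity.

The students should thus fit with the usual non-increasing background, shade pixels by 1 − h/a where a exceeds h, and leave the others clear.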